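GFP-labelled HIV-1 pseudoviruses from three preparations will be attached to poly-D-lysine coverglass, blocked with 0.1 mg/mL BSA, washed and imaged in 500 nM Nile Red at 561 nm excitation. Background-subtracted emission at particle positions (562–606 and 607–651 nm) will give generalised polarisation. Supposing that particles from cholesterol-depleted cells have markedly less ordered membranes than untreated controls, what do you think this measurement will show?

Nile Red reports the polarity of its surroundings. A loosely packed membrane admits more water and shifts the emission towards the red, moving signal from the 562–606 nm channel into the 607–651 nm channel. Generalised polarisation, calculated as (short − long)/(short + long), then falls.

The main concern is dye on the surface. Nile Red fluoresces in the hydrophobic pockets of BSA, and a virion is smaller than the focal spot, so each measurement includes some surrounding coating. To hide a marked change, that contribution would have to dominate after subtraction or differ systematically between samples. However, free BSA is washed away, the adsorbed layer should be fairly uniform and common to both groups, and local subtraction removes its average contribution. Each virion also offers roughly a few hundred thousand lipid molecules into which the dye partitions strongly, while dye in water is only weakly fluorescent. Selecting positions by GFP excludes most unrelated bright spots. The coating should therefore add noise and perhaps a small offset, without erasing the difference.

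The optical settings could also narrow the response. Excitation at 561 nm favours the redder-absorbing dye molecules, and the short channel begins very close to the laser line, so laser rejection may trim it. These effects change the absolute values, but the channels still divide the emission band at a useful point, and a red shift still lowers the ratio. GFP is barely excited at 561 nm and should contribute negligibly.

The particles from cholesterol-depleted cells should thus show lower generalised polarisation than the controls, with relatively more emission at 607–651 nm. Single-particle distributions will probably overlap, but their centres should shift in the same direction across the three preparations. The values will be a valid relative measure of order under these imaging settings.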